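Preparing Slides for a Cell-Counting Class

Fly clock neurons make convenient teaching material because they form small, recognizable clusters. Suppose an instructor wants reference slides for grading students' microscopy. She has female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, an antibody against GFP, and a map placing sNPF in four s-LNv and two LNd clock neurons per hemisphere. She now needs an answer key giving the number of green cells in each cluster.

A key reading "four and two" would fail students who counted correctly. Drivers can capture only part of a gene's regulation, and sNPF-GAL4 seldom marks these neurons, even with a strong, antibody-stained reporter and bright mushroom bodies. Females should show roughly none, and males fewer than 0.5 per cluster per hemisphere.

Write the key from the slides themselves. Locate the neurons with Timeless and PDF antibodies, then count those containing GFP. These expectations rest on limited evidence from one line, so check a few brains of each sex before preparing the class set.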